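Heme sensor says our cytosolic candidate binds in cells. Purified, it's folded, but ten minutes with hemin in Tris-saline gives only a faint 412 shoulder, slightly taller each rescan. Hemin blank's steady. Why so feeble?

Most likely it is binding slowly, and ten minutes without reductant is too early. A growing 412 nm shoulder against a steady blank suggests that a complex is still forming. Hemin in Tris-saline is largely dimeric or aggregated, so little monomer is available, whereas cells supply heme from carriers and probably largely in the ferrous state. A cytosolic carrier can take hours to load, and reductant may bring the peak up sooner and higher.

Mix about 5 µM fresh hemin with 10 µM protein, with and without 5 mM fresh DTT. Follow both for six hours at 25 °C in the dark, then overnight if still rising. Subtract a matched hemin blank aged alongside each, since DTT can alter or degrade heme in air. Dilute the hemin from DMSO straight into the protein solution, keeping DMSO near 1%. If the shoulder becomes a proper peak, use the better condition and its plateau time for your titrations.

DTT may not help your protein, and a boost wouldn't prove that it prefers ferrous heme, because DTT can also reduce cysteines or coordinate the iron. To test that preference, or if the peak stays weak, repeat anaerobically with about 1 mM dithionite and its own reduced blank. Rapid growth of a sharp band around 420 to 430 nm would support it. Next, consider oxidized cysteine ligands: treat with TCEP and desalt before adding hemin. Cleave any His tag too, because it can bind heme and give a similar band.

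An early, low plateau despite all this suggests weak affinity or a missing partner, so try more protein, or purify it from cells supplemented with 5-aminolevulinic acid and see whether it comes out colored. Whichever works, confirm that the heme travels with the protein on gel filtration.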